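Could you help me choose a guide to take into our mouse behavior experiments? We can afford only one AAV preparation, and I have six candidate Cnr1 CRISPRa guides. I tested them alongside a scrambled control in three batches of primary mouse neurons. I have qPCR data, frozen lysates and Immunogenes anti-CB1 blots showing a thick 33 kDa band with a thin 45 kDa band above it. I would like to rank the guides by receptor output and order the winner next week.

Base the ranking on the ~45 kDa band. An effective guide should raise it around two- to fivefold, while leaving the thick ~33 kDa band almost untouched. Ranking on the thick band could mean choosing by noise, and adding the bands compresses the differences between guides. Knockout validation offers no protection here, because a band can require Cnr1 without tracking its upregulation.

Here is the plan:

1. Dilute a control lysate and a strongly activated one to find linear exposures for each band.
2. Within each batch, divide each band's loading-corrected intensity by the scrambled-control mean for that band.
3. Order the guides by average 45 kDa fold change, looking for consistency across batches. List the 33 kDa values alongside.
4. Use qPCR to confirm direction. Similar transcript gains can give quite different protein gains.
5. Before ordering, probe the top two guides' lysates with a second CB1 antibody. Experience with this band pattern is mixed between labs, so it needs checking in yours.
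6. Confirm activation in injected tissue before starting behavior. Expect something closer to a doubling there.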